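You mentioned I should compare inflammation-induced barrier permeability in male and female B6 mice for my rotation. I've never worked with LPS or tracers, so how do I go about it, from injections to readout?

I'd give two evening LPS injections a day apart, then measure sodium fluorescein uptake, since it's cheap and detects small leaks. A single 3 mg/kg dose may give little leak, while 5 mg/kg can kill mice. Confirm animal protocol coverage and learn perfusion first, because leftover blood reads as leakage.

- Responses vary between labs and may differ in females, so check leak and survival in a pilot with three mice per sex per treatment. Then plan on eight to ten, aged 10 to 12 weeks. Balance groups across days.
- Inject saline or 2 mg/kg LPS intraperitoneally on both days, one hour after lights-off under red light, since morning dosing gives less leak. Use one lot of E. coli O55:B5, since potency varies.
- Provide wet food and monitor weight and temperature against agreed humane endpoints. Expect roughly 10% weight loss, possibly more after the second dose.
- At 24 hours after the second dose, give 100 mg/kg fluorescein intraperitoneally. After 30 minutes, collect cardiac blood under terminal anesthesia and perfuse with 25 mL cold PBS over five minutes.
- Weigh and homogenize one hemisphere. Mix homogenate and diluted serum separately with equal volumes of 20% TCA, spin, and bring supernatants to pH 8 to 9 with borate, since acid quenches fluorescein.
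- Read at 485/525 nm against matched standards, subtracting a tracer-free brain blank.

Analyze brain-to-serum ratios by two-way ANOVA, where the sex by treatment interaction answers your question. If the pilot shows no leak, check lighting, timing and LPS handling, then ask about 3 mg/kg at 0, 6 and 24 hours and collecting at 28, which is harsher. Fix the spare hemisphere for IgG staining to locate any larger leaks, though it may be negative with the two-dose regimen.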